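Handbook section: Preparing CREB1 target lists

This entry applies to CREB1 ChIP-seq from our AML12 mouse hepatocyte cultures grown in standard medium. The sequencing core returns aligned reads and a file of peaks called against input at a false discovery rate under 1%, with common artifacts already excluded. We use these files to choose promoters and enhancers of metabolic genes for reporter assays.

1. Fetch DNase-sensitive regions for AML12 or primary mouse hepatocytes, since closely related cells share much of their open chromatin.
2. Accept only peaks whose most enriched 250 bp overlaps one. Significance alone can admit a quarter or more in closed DNA, which usually fail validation.
3. Archive the remainder and tally promoter and distal losses separately, because supposed enhancers suffer most.
4. Test 10 to 15 random sites per set by qPCR in two independent ChIPs, because this rule rests on sparse evidence. Revisit it if archived sites often show twofold enrichment.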